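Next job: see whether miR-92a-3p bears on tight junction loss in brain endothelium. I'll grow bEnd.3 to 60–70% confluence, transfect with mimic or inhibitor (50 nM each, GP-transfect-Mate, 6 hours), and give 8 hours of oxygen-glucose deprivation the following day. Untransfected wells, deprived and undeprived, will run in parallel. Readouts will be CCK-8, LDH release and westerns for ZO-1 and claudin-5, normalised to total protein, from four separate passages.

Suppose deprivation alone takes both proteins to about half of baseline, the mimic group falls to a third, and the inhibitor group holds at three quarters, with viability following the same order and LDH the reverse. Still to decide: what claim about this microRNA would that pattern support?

Let's start with what the transfected wells receive that the comparison wells don't. The cationic carrier can stress membranes, and 50 nM oligonucleotide adds its own burden, so either could worsen deprivation injury. With only the mimic, we would be stuck. But both groups get the same carrier, exposure and medium changes, and they move in opposite directions. Shared toxicity cannot explain that, and it would work against the inhibitor's rescue.

The oligonucleotides do differ, though. A duplex mimic can trigger RNA sensors or compete for Argonaute, while a modified single-stranded inhibitor has its own off-target effects. To explain everything that way, we need one artefact that harms and another that prevents half the protein loss. The first is credible, but the pair is much less likely than opposing effects on one microRNA. Matched negative-control oligonucleotides would close that gap.

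Now we follow the cells through deprivation and harvest. Glucose withdrawal lowers the reducing power that CCK-8 reads, even in living cells, but LDH release independently points to real membrane damage. Washing removes detached cells, and total-protein normalisation largely corrects for that loss, so fewer cells alone won't halve our bands. Injured cells that remain attached can still degrade ZO-1 and claudin-5, however. Since viability tracks both proteins, general injury could account for much of their change, which limits what we say about mechanism without undoing the effect.

We can therefore say that the pattern supports miR-92a-3p contributing to deprivation-induced injury and the accompanying loss of ZO-1 and claudin-5 in bEnd.3 cells. Adding it worsens both, while inhibiting it gives partial protection, which is our stronger evidence because it implicates the endogenous microRNA. Direct targeting of junction transcripts, an effect independent of survival and preserved barrier function would each be a further claim needing its own measurement.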